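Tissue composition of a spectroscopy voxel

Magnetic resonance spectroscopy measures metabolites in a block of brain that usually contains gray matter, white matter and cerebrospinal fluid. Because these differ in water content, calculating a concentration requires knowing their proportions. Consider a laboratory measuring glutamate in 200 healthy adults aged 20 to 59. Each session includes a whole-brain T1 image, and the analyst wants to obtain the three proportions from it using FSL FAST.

The proportions depend on the priors, the maps that tell FAST where to expect each tissue. Standard MNI priors are convenient, but they can favor white matter over gray even when used solely to start the algorithm. Averaging such segmentations into local priors retains some of the distortion, because the errors point the same way. Local priors should therefore originate from segmentations that used none.

First, divide participants into age bands. Five-year and ten-year bands work similarly, and decades suit a sample this size.

Second, bias-correct and extract each brain, then segment it in native space without priors. Save the partial volume maps and examine them for systematic mistakes.

Third, construct a template for each band. Scale the images to one gray matter intensity, align them rigidly to MNI so that size is preserved, and average. Register them nonlinearly to this average and average again, proceeding from coarse to fine until the root mean square difference between consecutive templates settles.

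Fourth, move each person's partial volume maps with their final transform, and average the three tissues separately.

Fifth, register these priors to each person and segment again, giving the maps with `-A` and the transform with `-a`. Include `-P` to retain them in the final classification, since age matching has no established advantage at initialization alone. Average each resulting partial volume map within the spectroscopy voxel to obtain its proportion.

Finally, validate on manually labeled scans excluded from the priors. Compute Dice overlap, 2|A∩B|/(|A|+|B|), for automatic mask A and manual mask B, along with signed volume differences. Treat gray and white matter separately, and score prior-free and MNI-seeded runs too. Without manual labels, comparisons reveal only sensitivity to the priors.

Gray matter should improve relative to prior-free segmentation, while white matter may not. The evidence is modest, chiefly concerns younger adults, and supplies no correction factor for volumes or concentrations. Diseased brains and other software require separate validation.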